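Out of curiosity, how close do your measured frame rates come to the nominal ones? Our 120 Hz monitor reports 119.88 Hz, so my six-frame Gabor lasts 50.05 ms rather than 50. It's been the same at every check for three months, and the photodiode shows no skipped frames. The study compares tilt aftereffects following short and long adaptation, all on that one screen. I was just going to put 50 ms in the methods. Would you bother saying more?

I'd barely say more, because nothing is wrong. A measured rate within about 0.1% of nominal is entirely ordinary, and 119.88 Hz is a standard video timing. It is 120 divided by 1.001, the same television convention that gives us 59.94 Hz.

The extra 0.05 ms is far too small to matter for a tilt aftereffect, and it applies equally after short and long adaptation. Three months of stable readings and a photodiode trace with no skipped frames are all the reassurance you need.

I'd keep 50 ms throughout the paper and give the measured rate once, along these lines: "Stimuli were displayed on a [make and model] monitor with a nominal refresh rate of 120 Hz (measured at 119.88 Hz). The Gabor was presented for six frames (50 ms). Photodiode measurements confirmed the timing and showed no skipped frames."

The frame count is worth including because it tells someone with a different monitor exactly what you did. Your adaptation durations can go in as their round values too, since even a minute counted in frames would run only 60 ms over.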